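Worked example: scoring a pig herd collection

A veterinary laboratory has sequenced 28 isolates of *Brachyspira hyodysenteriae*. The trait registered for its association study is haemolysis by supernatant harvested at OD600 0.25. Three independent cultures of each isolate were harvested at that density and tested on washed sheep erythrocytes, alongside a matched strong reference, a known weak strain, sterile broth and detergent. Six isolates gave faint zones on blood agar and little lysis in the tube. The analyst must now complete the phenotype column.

The existing measurements are sufficient. Convert each absorbance to percentage lysis as 100 × (sample − broth)/(detergent − broth), using diluted supernatants if lysis saturates. Compare each isolate with the strong reference, correct for multiple comparisons, and judge each difference against the spread of the controls. If the six fall clearly below the reference, enter them as weak at OD600 0.25.

More work is needed when a label is meant to describe an isolate's general haemolytic capacity. Some strains look weak on agar and in thin cultures, yet equal the reference near OD600 0.55, so a general label of weak requires a later harvest too. This laboratory, however, has defined its trait as activity at 0.25. An isolate that caught up afterwards would still have been scored correctly, and a second harvest could not change its entry.

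The analyst should therefore proceed to the association analysis, keeping the harvest density in the column heading. As usual, variants shared by one weak lineage may simply mark ancestry, and the scores do not establish which isolates cause disease.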